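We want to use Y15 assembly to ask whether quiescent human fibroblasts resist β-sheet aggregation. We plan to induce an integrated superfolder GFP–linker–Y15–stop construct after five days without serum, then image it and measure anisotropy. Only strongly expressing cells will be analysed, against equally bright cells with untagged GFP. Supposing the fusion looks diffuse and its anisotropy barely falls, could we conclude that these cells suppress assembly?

Most readers would suspect poor expression after starvation, but your selection of bright cells answers that. My concern is that you would be interpreting a negative from a probe whose active segment lies at the very end of the molecule. Placement can affect how well a short segment works, and an inherently feeble probe gives the same reading as a cell that opposes it.

With this GFP, Y15 directly before the stop codon assembles poorly in mammalian cells anyway. The finding is unexplained and not widely tested, but it matches your design. You could be crediting quiescence with a property of the construct.

To make a negative meaningful, move Y15 to the N-terminus, followed by a short glycine linker, or add HA immediately after it. Confirm in proliferating fibroblasts that the new fusion roughly halves anisotropy, then compare quiescent cells at matched expression. Don't score by puncta alone: they probably depend on the cargo's own oligomerization, and diffuse cells with low anisotropy suggest unresolved clusters. Argue for suppression only if a working N-terminal or HA-tailed fusion loses its anisotropy drop in quiescence.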